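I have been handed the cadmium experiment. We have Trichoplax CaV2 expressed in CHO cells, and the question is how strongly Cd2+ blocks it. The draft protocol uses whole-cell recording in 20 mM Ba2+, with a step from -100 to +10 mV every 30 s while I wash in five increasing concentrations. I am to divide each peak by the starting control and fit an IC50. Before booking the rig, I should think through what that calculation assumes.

It assumes that the current would stay constant without cadmium. This channel's Ba2+ current shrinks from pulse to pulse by itself, so I would count that loss as block and make cadmium look too potent. Slowing down will not rescue me, since the decay continues with a full minute at -100 mV between pulses.

What I need is 50 ms at -200 mV immediately before every test step. Each sweep will have a short baseline at -100 mV, the prepulse, a direct jump to +10 mV for 200 ms, and a return to -100 mV for 30 s. Control, cadmium and washout sweeps all get the same waveform.

First I will run blocker-free trains with and without the prepulse and plot peak against pulse number. I want a flat line with the prepulse before adding anything. I will also track leak, because that voltage is hard on seals.

Nobody knows why the prepulse works, and I cannot assume it leaves cadmium binding untouched, so I will report the waveform alongside the IC50.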